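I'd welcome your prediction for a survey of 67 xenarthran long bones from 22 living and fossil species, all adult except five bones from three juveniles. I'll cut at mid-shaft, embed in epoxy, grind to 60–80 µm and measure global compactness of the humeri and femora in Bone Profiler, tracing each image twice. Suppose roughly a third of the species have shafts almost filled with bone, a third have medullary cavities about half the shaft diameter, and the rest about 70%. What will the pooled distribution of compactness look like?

Compactness is the fraction of the section occupied by bone, so for a simple tube it equals one minus the squared ratio of cavity to shaft diameter. Your three groups therefore give roughly 0.9–1.0, 0.75 and 0.51.

Bone Profiler's fitted curve suits fairly tubular shafts with one transition from cavity to cortex, and the tracing relies on bone being distinguishable from space. Xenarthran shafts can be flattened, crested or spongy, and fossil pores may hold minerals. However, observed global compactness is a pixel count that needs no regular shape, and infill can usually be recognised in sections this thin. Trabeculae would raise the hollow groups somewhat, but would have to fill much of each cavity to erase the contrast.

Juveniles could add porous, atypical sections, but they supply at most five bones from three animals. They cannot account for differences that each involve about seven species.

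Expect a broad distribution from about 0.5 to nearly 1.0, with clusters near 0.5, 0.75 and 0.95 that may blur together in a sample this small. The mean should be roughly 0.74 and the standard deviation roughly 0.18, if species contribute similar numbers of bones. That spread reflects real differences among species, so plot species values alongside the pooled histogram.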